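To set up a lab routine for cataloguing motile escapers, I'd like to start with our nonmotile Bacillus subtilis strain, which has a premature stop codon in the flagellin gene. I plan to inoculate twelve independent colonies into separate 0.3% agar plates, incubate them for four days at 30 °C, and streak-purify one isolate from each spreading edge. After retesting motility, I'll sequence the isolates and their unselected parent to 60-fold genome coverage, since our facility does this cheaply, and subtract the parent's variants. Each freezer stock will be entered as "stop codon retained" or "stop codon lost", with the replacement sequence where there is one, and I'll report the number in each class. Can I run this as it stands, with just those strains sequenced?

Soft agar selects for swimming, but it also permits spreading by growth or surface sliding, so an advancing edge need not contain a motile mutant. Streak purification and retesting address that. Four days of growth may produce several escapers on a plate, but taking one isolate from each separately founded plate avoids counting siblings from the same flare. Faster swimmers will be favoured, which is acceptable for a count of the isolates recovered.

Motility could return through a change in the stop codon or through a suppressor elsewhere, such as an altered tRNA. Proving that a particular suppressor was responsible would take further strains, but "stop codon retained" makes no causal claim. Passenger mutations likewise cannot alter either label, so sequencing unselected passaged lines would add nothing. Sixty-fold coverage is ample for reading one codon and would also expose a contaminant.

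That leaves the subtraction, which is meant to remove background differences but also acts on the mutation being scored. Against a standard reference with an intact flagellin gene, the premature stop is itself one of the parent's variants. An isolate that retains it will have that call subtracted and show nothing at the site. An isolate that reverts exactly to wild type will match the reference, generate no call and also show nothing. Only replacements with some other codon will appear. The subtracted lists would therefore make exact revertants indistinguishable from isolates that retain the stop, although they belong in opposite classes. Mapping to the parent's own sequence would avoid this, but the plan does not specify that.

The information will still be in the reads, so the remedy requires no more bench work. Run the selection and sequence just the twelve isolates and their parent, with one change to the analysis: assign each stock's label and replacement sequence by reading that flagellin codon directly in the aligned reads, before any parental variants are subtracted.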